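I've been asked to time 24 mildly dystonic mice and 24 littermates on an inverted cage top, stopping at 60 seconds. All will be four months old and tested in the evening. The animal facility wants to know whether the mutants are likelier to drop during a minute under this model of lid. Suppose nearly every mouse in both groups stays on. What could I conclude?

I'd be recording an outcome without seeing how it was achieved. That misleads when the outcome stands in for one mechanism while another can supply it. Bacteria engineered to insert phosphoserine, for instance, can give a fine protein yield by inserting ordinary amino acids instead.

Impaired mice can likewise match normal hang times, probably by keeping still, hooking their hind paws and wrapping their tails. A claim about strength would need posture scores and a thin rod.

But that error requires a step from outcome to mechanism, and this job has none. The facility is asking about falling, and a mouse held up by its tail hasn't fallen. I'll run the test as planned, give the proportions with confidence intervals, and conclude that both groups usually stay on this lid for a minute.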